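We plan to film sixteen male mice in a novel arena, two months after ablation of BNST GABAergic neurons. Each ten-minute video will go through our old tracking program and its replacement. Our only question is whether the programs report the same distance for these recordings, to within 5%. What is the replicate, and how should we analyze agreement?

Low movement after lasting removal of inhibitory cells is normally ambiguous, because a poorly restrained circuit can seize. This ablation can cause epilepsy within one to two months, probably through disinhibition, and new places appear to provoke it. Anyone interpreting the stillness as anxiety would need video-EEG during the test.

Your mice may well have seizures, but both programs receive identical frames. Whether their outputs agree doesn't depend on knowing why a mouse stopped.

Use the ordinary paired analysis, keeping all the footage and treating each mouse's video as one replicate. Plot the percentage difference against the mean of the two distances, and compare the bias and limits of agreement with your 5% tolerance.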